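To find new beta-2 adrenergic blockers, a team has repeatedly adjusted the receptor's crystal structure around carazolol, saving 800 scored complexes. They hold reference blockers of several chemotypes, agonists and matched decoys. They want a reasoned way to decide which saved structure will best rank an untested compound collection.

Each complex arises as the ligand shifts and the protein settles around it, so each pocket is an imprint of one pose. Screening then discards the ligand and asks whether other molecules fit that imprint.

It follows that ligand RMSD answers a different question. A near-native imprint may fit carazolol's relatives so specifically that it loses overall to the crystal. A flipped pose, or one lacking the salt bridge, may accommodate another family. Filtering on pose can therefore eliminate the winner.

Performance must instead be measured across different imprints. Retain about 25 complexes by summing normalized docking and protein-quality scores. Because contacts shape the imprint, represent each by its set of residue-specific interactions. For two such fingerprints X and Y, the distance is 1 − |X ∩ Y|/|X ∪ Y|. Cluster hierarchically at about 0.6. A singleton represents an otherwise untested arrangement, so every cluster contributes its best scorer.

Dock the reference compounds into these and the crystal, and choose by early recovery of the wanted chemotypes. This argument only shows that unusual poses can win, so validate on independent blockers.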